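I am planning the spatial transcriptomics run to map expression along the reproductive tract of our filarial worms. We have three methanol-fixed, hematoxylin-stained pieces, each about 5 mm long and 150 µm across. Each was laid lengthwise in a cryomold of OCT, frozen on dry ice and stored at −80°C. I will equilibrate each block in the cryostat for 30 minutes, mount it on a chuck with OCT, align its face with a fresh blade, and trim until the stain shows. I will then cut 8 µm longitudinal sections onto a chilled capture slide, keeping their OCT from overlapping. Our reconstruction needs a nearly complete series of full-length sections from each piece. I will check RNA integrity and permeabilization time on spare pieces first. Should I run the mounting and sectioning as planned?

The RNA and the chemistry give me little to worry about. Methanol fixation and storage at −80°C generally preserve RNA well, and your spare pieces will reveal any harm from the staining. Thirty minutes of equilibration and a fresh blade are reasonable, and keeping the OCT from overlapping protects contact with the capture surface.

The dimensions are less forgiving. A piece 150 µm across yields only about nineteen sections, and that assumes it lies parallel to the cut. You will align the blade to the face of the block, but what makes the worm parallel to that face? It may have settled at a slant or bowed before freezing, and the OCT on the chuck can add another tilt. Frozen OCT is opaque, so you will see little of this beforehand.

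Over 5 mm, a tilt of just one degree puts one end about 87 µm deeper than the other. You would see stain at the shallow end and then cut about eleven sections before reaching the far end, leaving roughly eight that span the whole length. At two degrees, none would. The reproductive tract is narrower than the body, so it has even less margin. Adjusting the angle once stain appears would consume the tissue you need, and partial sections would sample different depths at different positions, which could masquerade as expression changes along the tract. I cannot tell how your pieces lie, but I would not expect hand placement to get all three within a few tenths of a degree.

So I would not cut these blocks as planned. Since I can neither see the slant well enough to correct it nor remove a curve by turning the chuck, can the order be reversed, so that the plane is made first and the worm placed on it? The cryostat itself can make that plane. Any face it cuts stays parallel to the blade's path as long as the chuck and head keep their orientation.

Cut a bed of plain OCT flat on the chuck, lock the head and mark the chuck's position. Free a piece from its block while keeping it cold, and clear away the old OCT, since a remnant underneath would bring the tilt back. Settle its full length against the bed, add a little chilled OCT and freeze immediately without melting the surface. Return the chuck to its mark, allow the temperature to recover, and save every 8 µm section from the first sign of stain.

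Practice on a spare, looking for both ends to appear almost together, and run your RNA check on re-embedded material because brief softening might affect it. If both are satisfactory, mount all three pieces this way.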